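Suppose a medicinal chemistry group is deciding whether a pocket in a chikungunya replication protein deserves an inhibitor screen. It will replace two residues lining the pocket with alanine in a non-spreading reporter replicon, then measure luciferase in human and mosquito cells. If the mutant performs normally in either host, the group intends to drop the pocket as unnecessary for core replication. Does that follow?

Start from a known behaviour. A double-alanine chikungunya replicon can be silent in human cells yet bright in mosquito cells, where its RNA can become almost entirely wildtype by 72 hours.

Write the signal above background approximately as S = aM + bW, where M and W are the amounts of mutant and wildtype RNA, and a and b are their light yields. The pocket decision depends on M. A large S is compatible with M near zero, and a polymerase-dead control supplies only the baseline. A second measurement must therefore distinguish M from W.

Collect RNA from the bright cells at 48 to 72 hours. Run RT-PCR and Sanger sequencing across both substitutions, including the input transcript and a control without reverse transcriptase.

Wildtype peaks mean that S cannot measure the pocket's importance. Try a fresh, verified clone and sequence that run too. Purely mutant peaks could be leftover input, so require RNA levels well above the dead control by quantitative RT-PCR, then sequence the remaining coding region for compensatory changes.

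Keep the pocket on the list unless the intact mutant proves to replicate well.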